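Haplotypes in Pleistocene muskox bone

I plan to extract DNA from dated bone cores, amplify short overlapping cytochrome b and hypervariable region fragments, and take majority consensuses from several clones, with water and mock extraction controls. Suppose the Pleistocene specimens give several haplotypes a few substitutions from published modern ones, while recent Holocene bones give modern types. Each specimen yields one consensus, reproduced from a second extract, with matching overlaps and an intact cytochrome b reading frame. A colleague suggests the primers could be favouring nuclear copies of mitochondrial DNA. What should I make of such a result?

Suppose these haplotypes turned out to be false. I would look first at something a second extract reproduces and blanks cannot reveal, and nuclear copies fit that description. A recent insertion could also keep its reading frame, so that check alone is not decisive.

But what would have to happen? Mitochondrial templates generally outnumber any nuclear locus by hundreds or more, and in degraded bone even the mitochondrial ones are scarce. Several different primer pairs would each have to overcome that disadvantage, yielding fragments that agree in their overlaps. They would also have to do so in the Pleistocene bones while recovering ordinary modern types from the better preserved Holocene bones, where nuclear DNA is more likely to survive. With sequences only a few substitutions apart, such consistent primer preference is implausible. I would also expect a favoured insertion to give much the same sequence repeatedly, or mixed clones, rather than several clean haplotypes.

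My other candidate is cytosine deamination, since clones from one PCR can all inherit a damaged template's error. However, a second extract supplies different starting molecules, and these are very unlikely to reproduce the same set of errors.

I would therefore read the result as authentic Pleistocene mitochondrial haplotypes, closely related to modern ones but absent from the modern sequences compared. Nuclear copies are a remote explanation here. The pattern is consistent with loss of maternal lineages, although how much was lost, and when, depends on the geographic and temporal coverage of the samples.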